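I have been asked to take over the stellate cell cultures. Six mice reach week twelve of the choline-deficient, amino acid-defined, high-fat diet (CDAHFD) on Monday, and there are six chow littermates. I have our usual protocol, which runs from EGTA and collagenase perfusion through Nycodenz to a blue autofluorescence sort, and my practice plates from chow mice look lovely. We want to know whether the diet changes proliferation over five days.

My practice plates only vouch for my hands. These diseased livers may already contain bacteria, probably from the gut, so I could filter everything and still lose every culture.

I will therefore put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin into my digestion, wash, gradient, staining and sorting buffers, sparing only the EGTA. The medium gets antibiotics too. Since I don't know whether these doses affect proliferation, the littermates get identical treatment.

The evidence is thin, so I will start with one mouse per diet and a buffer-only well, checking daily. If only the diet well grows bacteria, I will run liver 16S qPCR.

Scarred tissue also needs more enzyme, so I will try 375 U/mL collagenase I with 2 U/mL dispase, then remove the floating fat after spinning and wash in PBS.

I mustn't assume that fibrosis has emptied the droplets. About a third of gradient cells may be swollen, fragile and green-autofluorescent. I will gate them against chow, sort with a 100 µm nozzle at 25 psi, and stain for desmin, CD45 and F4/80 before calling them stellate.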